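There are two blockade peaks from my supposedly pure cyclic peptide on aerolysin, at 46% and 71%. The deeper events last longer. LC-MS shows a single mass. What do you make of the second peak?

My best bet is two conformers, especially if the peptide contains proline or an N-methylated residue. Cis and trans amide forms share a mass and interconvert slowly enough for the pore to distinguish them. The alternatives are two entry orientations, or a coeluting isomer such as an epimer.

Run a shallow LC gradient, cold and then warm, and reinject any separated peaks. Conformers regenerate each other and tend to merge on warming, whereas an impurity stays distinct. If nothing separates, try a voltage series on one pore, since shifting proportions would suggest orientation.

Check a matched blank and a fivefold dilution too. If the deeper events lose share on dilution, suspect a noncovalent dimer, which LC-MS could miss. If they also step between two levels, a second molecule may be entering before the first leaves, so work more dilute.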